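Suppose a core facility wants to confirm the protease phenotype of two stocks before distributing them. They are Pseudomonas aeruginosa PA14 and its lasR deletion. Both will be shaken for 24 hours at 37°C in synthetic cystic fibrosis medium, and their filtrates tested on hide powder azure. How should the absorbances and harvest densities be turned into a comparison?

Proteolysis releases dye from hide, so absorbance above the blank reflects digestion. Denser cultures contain more secreting cells, so first dilute the filtrates to match for harvest OD600. The relative signal is then (mutant − blank)/(parent − blank), with parent dilutions confirming a responsive range.

This ratio is informative only if hide registers the lasR loss, which it fails to do in some clinical backgrounds. These stocks, however, are PA14, grown under conditions in which hide does register it. Use hide as planned, and accept a ratio reproducibly below one as reduced activity.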